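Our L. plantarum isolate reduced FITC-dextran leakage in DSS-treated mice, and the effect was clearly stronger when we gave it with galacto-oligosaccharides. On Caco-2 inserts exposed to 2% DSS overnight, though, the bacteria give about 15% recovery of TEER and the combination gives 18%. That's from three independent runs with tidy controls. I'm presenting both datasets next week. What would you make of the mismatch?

I wouldn't call it a conflict. GOS probably helps in mice by feeding your isolate and the resident microbiota, increasing short-chain fatty acids, with effects on mucus and immune cells over days. Overnight Caco-2 cultures capture little of that. Treat 15% and 18% as similar, since three runs are unlikely to resolve that gap.

Show the individual runs and say that the isolate gives modest direct protection, while the added GOS benefit may need the gut environment or a different inoculum. Avoid claiming synergy unless a GOS-only mouse group supports it, since the effects could be additive.

There's no need to repeat anything before the talk. As next steps, I'd propose checking whether the isolate grows on GOS, measuring cecal short-chain fatty acids, and testing sterile-filtered cecal water from each group on the inserts. If you used 10⁷ CFU/mL or more, also titrate tenfold down to 10³ under DSS, with and without GOS. Heavy inocula can mask an oligosaccharide's benefit overnight, though that's uncertain for your system.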